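Dear student,

Have you ever wondered what a buffer does besides buffering? People who study the fatty acid enzymes called α-dioxygenases may use one all-purpose blend across the pH scale. The blend can inhibit the enzyme, nobody knows how, so that a broad working range shrinks to a misleadingly sharp peak.

Yeast cultures offer another example. They turn acidic as they grow, and citrate-phosphate seems an obvious cure. At neutral pH, however, even a moderate dose leaves the cells slow to start, again for unknown reasons. These cases need not share a mechanism, but in each an abundant supporting ingredient shifts the very thing being measured.

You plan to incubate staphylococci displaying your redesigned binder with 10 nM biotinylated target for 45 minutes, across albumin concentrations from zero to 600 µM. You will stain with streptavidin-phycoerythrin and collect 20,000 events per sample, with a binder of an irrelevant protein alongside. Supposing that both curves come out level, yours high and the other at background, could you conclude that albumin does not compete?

Your albumin, like those buffers, is there in quantity to set the conditions, and your reading assumes that it has no side effects on the assay. In fact it can push the signal of target binders upward. You couldn't deduce that direction from my examples; it is a sparsely documented observation without a proven cause. If your baseline ought to climb, a level curve could mean partial competition, and you would be declaring success too soon.

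Your irrelevant binder cannot decide the matter, because non-binders stay dark whether or not the enhancement is operating. Add a protein from another scaffold that recognises your target and has no affinity for albumin, and run it at every concentration, including several in the hundreds of micromolar. If it too stays level, your conclusion is supported. If it climbs while yours does not, suspect partial competition, and confirm the difference with a second such reference.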